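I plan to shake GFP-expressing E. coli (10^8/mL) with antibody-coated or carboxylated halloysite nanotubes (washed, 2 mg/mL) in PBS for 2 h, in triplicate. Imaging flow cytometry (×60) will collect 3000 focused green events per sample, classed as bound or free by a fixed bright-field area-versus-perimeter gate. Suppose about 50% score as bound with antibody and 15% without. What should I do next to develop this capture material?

A nanotube weighs roughly 10^-14 g, so 2 mg/mL supplies about 2 × 10^11 tubes per mL, or a few thousand per bacterium. Even with substantial clumping, capture surface should be plentiful and encounters should take seconds to minutes, well within two hours.

The gate could count dividing cells, bacterial clumps or cells merely lying beside clay as bound. However, growth in PBS is slight, and both arms share the same bacteria and clay loading, so common errors are capped at about the control's 15%. Coincidence is also probably modest. Single tubes give little bright-field contrast, and clusters of a thousand tubes would fall within a cell's immediate neighbourhood, roughly 0.1 pL, only a few percent of the time.

Explaining the extra 35 percentage points would require an antibody-specific artefact, such as shed antibody agglutinating the bacteria. Washing makes this unlikely to dominate, and cells should meet coated tubes far more often than each other. The stored images can readily show whether gated objects are green cells on non-fluorescent clay.

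The result therefore supports antibody-enhanced capture, roughly threefold by this score, although 50% describes events rather than an exact fraction of cells removed. The next step is to test selectivity by mixing the E. coli with a differently labelled non-target bacterium, including tubes coated with an irrelevant antibody. If the target is preferentially captured, proceed to lower bacterial concentrations and the intended sample matrix, measuring recovery after separating the clay.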